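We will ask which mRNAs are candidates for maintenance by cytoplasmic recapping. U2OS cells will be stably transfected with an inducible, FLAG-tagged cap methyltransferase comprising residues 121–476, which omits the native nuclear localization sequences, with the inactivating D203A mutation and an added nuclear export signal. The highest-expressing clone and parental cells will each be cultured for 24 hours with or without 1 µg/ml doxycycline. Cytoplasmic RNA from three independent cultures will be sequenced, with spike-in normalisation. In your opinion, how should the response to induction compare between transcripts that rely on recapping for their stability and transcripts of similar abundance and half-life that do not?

Transcripts that rely on recapping should fall on induction, while their matched counterparts should change little. This difference should appear in the inhibitor clone and be essentially absent from doxycycline-treated parental cells.

The D203A protein cannot methylate caps, but it can compete with the endogenous enzyme for a place in the cytoplasmic capping complex. Recapped ends then remain unmethylated, bind cap-binding proteins poorly and are exposed to decay. Messages that keep their original nuclear cap do not need this step.

Using the highest-expressing clone does raise the question of whether some inhibitor could enter the nucleus and impair methylation of new transcripts. To erase the contrast, it would have to accumulate there enough to compete broadly with the native enzyme. That is unlikely for a protein that lacks its nuclear localization sequences and carries an export signal to remove any that diffuses in. Modest nuclear interference would also be expected to affect both sets, whose abundance and half-life are similar, so it would not readily explain a selective loss from one.

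Spike-ins allow the decline to be measured against an external reference, and the parental comparison accounts for doxycycline itself. The size of each drop will depend on how much of that transcript passes through recapping and how quickly it turns over within 24 hours. Messages that fall reproducibly, and more in the clone than in parental cells, are reasonable candidates.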